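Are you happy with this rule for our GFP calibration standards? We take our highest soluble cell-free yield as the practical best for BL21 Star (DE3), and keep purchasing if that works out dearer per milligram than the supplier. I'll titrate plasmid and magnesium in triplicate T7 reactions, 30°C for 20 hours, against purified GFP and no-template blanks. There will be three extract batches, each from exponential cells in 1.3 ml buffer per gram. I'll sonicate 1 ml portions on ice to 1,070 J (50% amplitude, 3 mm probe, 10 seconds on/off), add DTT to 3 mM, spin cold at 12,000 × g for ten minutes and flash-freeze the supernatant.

A ribosome in these cells starts well, since exponential growth supplies plenty of active translation machinery and 1.3 ml of buffer per gram keeps the lysate concentrated. Then the probe goes into its single millilitre.

How much is 1,070 J at that scale? A millilitre warms by about one degree for every four joules, so the total would be worth roughly 250 degrees if none escaped. Most does escape into the ice, but it has to cross a plastic wall during short pauses. If the probe delivers five to ten watts, each burst adds up to 12 to 24 degrees before cooling. Once most cells have broken, further bursts expose the released enzymes to heat, cavitation and air for little extra lysis.

Would anything later rescue them? DTT can reverse some thiol oxidation, but it will not refold aggregated translation factors, which leave in the pellet. Flash-freezing preserves whatever activity remains. Plasmid and magnesium titrations then find the best conditions for that particular extract, damaged or not.

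BL21 Star may well tolerate this dose, so damage is only a risk. The trouble is that your design cannot reveal it. Three batches sonicated identically could agree closely and all fall short, and your rule would treat that shortfall as the limit of the strain.

The reaction itself worries me less. Twenty hours at 30°C gives GFP ample time to mature, no-template blanks account for extract fluorescence, and purified GFP anchors the yield. The modest spin is adequate for clearing debris while leaving ribosomes in suspension.

I would therefore accept the rule after one comparison. From the first cell suspension, sonicate additional 1 ml portions to about 270 and 540 J, and run them beside the 1,070 J extract through your magnesium titration. If a lower dose wins by more than the replicate scatter, use it for all three batches and calculate the cost from those. If neither does, keep 1,070 J and go on purchasing if your GFP still comes out dearer.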